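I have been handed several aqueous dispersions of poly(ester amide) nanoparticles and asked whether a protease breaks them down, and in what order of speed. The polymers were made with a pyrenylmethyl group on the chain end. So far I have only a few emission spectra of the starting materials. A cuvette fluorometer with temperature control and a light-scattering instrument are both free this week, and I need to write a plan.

A hasty answer would get the sign wrong, and possibly the order too. I might expect I_III/I_I to drop as pyrene escapes into water, but these intact particles already read about 0.61, much like water. Degradation pushes the ratio up to around 0.67–0.69. It can then slip back towards 0.65, perhaps as fragments aggregate, so a fast sample read late could pass for a slow one. I need baselines and whole curves.

First, I will use purified particles stabilized with poly(vinyl alcohol), since unstabilized ones can give erratic spectra. I will excite at 339 nm and scan 350–450 nm finely, with excitation and emission bandwidths of 2.5 and 5 nm. After checking the band positions, I will calculate R = I(387 nm)/I(376 nm), always at one temperature.

Next, I will measure each intact dispersion and a portion hydrolysed in 2 mM NaOH for 24 hours at 37 °C. The pattern is known for only a few polymers, so this tells me the direction and range for mine.

Then I will incubate about 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C, alongside enzyme-free controls. I will check that neither enzyme nor base shifts R instantly. Readings will be a few minutes apart at first, then regular until R levels off, allowing for peaks many hours in.

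I will count a rise in R(t) − R(0) of about 0.03–0.08, absent from controls, as degradation. Three replicate standard deviations seems a sensible threshold, though it is unvalidated. The earliest peak marks the fastest polymer. I will not turn R into a percentage or call the decline recovery.

Finally, I will follow scattering at fixed detector settings, expecting roughly a third of the count rate to remain at the peak. I will distrust late size estimates, which become noisy, and confirm chain cleavage by mass spectrometry.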